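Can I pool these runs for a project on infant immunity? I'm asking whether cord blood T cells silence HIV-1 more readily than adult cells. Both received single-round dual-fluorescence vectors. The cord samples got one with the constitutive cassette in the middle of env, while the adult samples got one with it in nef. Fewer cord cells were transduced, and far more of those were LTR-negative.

No, because two technical differences could explain your age effect. The mid-env cassette interrupts the tat/rev intron and can manufacture latency through Tat and Rev shortage. Lighter infection also raises the silent proportion.

Repeat both groups with one vector whose cassette follows the second tat/rev exons, despite the missing Nef. Use a dilution series, and compare LTR-negative fractions among transduced cells at equivalent overall transduction.

Reports on cassette position conflict, so see whether it matters here by transfecting each vector and its parent and quantifying spliced tat/rev relative to gag.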